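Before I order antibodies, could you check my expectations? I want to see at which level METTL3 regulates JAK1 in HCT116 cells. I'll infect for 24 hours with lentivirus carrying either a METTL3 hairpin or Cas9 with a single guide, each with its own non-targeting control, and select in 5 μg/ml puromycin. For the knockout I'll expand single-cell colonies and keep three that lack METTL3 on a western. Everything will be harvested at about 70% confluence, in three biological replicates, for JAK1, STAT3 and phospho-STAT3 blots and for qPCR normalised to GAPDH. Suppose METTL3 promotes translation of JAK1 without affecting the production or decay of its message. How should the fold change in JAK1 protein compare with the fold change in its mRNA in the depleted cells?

At steady state, mRNA abundance reflects production and decay, whereas protein abundance also depends on translation rate and protein turnover. Reducing translation alone therefore lowers the amount of protein per message. Selection and clonal expansion should allow enough time for existing JAK1 to turn over.

An off-target effect of the hairpin or guide could also alter JAK1, and non-targeting controls would not reveal it. The three clones share one guide, so they do not exclude it either. However, the hairpin and Cas9 recognise their targets by different mechanisms, and both would have to produce the same accidental effect to give a concordant false result. That is unlikely. Another possibility is that METTL3 loss shifts GAPDH and distorts the mRNA estimate. At matched confluence, any shift is probably too small to hide a clear protein–mRNA difference.

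JAK1 protein should therefore fall while its mRNA stays near control levels, giving a protein fold change below one and an mRNA fold change of about one. The fall will probably be greater in knockouts than after partial knockdown, and phospho-STAT3 may decline relative to total STAT3. This pattern would support translational control, although separating it experimentally from faster protein degradation would require polysome profiling or a half-life measurement.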